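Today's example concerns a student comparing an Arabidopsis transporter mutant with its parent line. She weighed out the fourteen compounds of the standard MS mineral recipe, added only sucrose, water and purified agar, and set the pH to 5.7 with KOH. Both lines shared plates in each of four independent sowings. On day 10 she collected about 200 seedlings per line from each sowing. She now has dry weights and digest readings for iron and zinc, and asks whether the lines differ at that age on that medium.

Before we calculate anything, recall when the growth medium can mislead us. Ready-mixed MS sometimes carries citrate, although the standard formula has none. That chelator can depress seedling iron and bring out zinc differences between genotypes, even on a shared plate. Someone using such a powder could describe a response to citrate without knowing it was there.

Now look at what went into her plates. She weighed the standard compounds herself, and nothing she added supplies citrate. The EDTA with her iron belongs to the normal recipe. Her medium is what she thinks it is, so she can analyse the samples she already has in the ordinary way.

First, she checks the calibration and subtracts the digestion blank from each reading, allowing for any dilution.

Second, she converts the readings to tissue concentrations. Micrograms per litre, multiplied by the digest volume in litres and divided by the dry mass in grams, gives micrograms per gram.

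Third, she identifies her replicates. Each pool produces one observation, so she has four per line, however many seedlings went into the tubes. Because the lines grew together, those observations are paired by sowing.

Fourth, she divides the mutant concentration by the parent concentration within each sowing and takes the natural logarithm. She does this separately for iron and zinc, and plots the values to spot anything odd.

Fifth, she finds the mean and standard deviation of the four log ratios. The standard error is that deviation divided by two. With three degrees of freedom, the 95 percent interval is the mean plus or minus 3.18 standard errors. Exponentiating returns everything to the ratio scale.

Finally, she reports both ratios with their intervals, the recipe and the harvest age. An interval that excludes one is evidence that the lines differ in ten-day-old seedlings on standard MS, which is just what she asked.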